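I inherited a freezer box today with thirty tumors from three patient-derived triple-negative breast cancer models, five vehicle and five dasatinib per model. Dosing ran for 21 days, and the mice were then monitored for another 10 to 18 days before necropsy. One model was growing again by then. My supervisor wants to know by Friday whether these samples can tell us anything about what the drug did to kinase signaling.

My first instinct is to say no, because dasatinib has a half-life of hours. But that number describes plasma, and I have tissue that was treated for three weeks. Such tumors can keep reduced phosphorylation of Src family kinases and their substrates for one to three weeks. I will therefore recommend running the box, with a decrease as my prediction. RNA sequencing would be a poor substitute, since the models may share no transcriptional response.

First I need each tumor's size, days off drug and freezing record, as any delay before freezing distorts phosphotyrosine. Five per arm is adequate.

I will tag the digests with isobaric labels, pull down with phosphotyrosine antibodies, and follow with metal affinity enrichment. I must save the pull-down supernatant and use its channel medians to correct loading. If I centered on the phosphopeptides, I could normalize away the very loss I expect.

Baselines will differ, so each site gets log2(treated intensity / mean vehicle intensity) within its own model. Then I will test across models, apply Benjamini–Hochberg correction, and inspect the sign in each.

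What would convince me? I want the kinases to fall alongside tensin, annexin, CDCP1, delta-catenin and protein kinase C delta, supported by kinase enrichment on the decreased proteins. DDR1 and ephrin receptors should follow. I will ask for tumors treated with an unrelated drug, which should look different, and check size, protein abundance and immune content as rival explanations.

The regrowing model stays in. It may be suppressed too, because suppression does not establish growth dependence. To explore that separately, I can run kinase enrichment on sites over 1.5-fold above the cohort mean in each model's controls.

Support for this persistence is limited, so I will estimate its size myself. Without tumor drug levels and scheduled harvests, I cannot distinguish retained drug from lasting tissue change.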